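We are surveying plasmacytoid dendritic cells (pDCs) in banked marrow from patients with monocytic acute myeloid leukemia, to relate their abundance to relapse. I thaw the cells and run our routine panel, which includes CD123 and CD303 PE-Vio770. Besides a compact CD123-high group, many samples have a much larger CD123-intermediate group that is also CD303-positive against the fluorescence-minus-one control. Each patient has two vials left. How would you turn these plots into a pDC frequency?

Monocytic leukemia cells often carry abundant CD64, the high-affinity IgG receptor, and can express moderate CD123. Your larger group could therefore be leukemic cells holding the CD303 reagent nonspecifically. A control that leaves the reagent out cannot show this. Routine Fc blocking may not prevent it, and even Fc-engineered antibodies can be affected. I would test human IgG combined with a commercial blocker before counting anything.

1. Thaw a sample with a prominent intermediate group. Prepare aliquots with no blocker, your routine blocker, purified human IgG, TruStain FcX, and IgG with FcX. Add one with IgG and monocyte blocker, since tandem dyes can also bind monocytic cells.
2. Use 2.5 µL of each blocker in a final 50 µL initially, and try several IgG amounts because stocks differ. Allow 15 minutes at room temperature and add the panel directly, without washing.
3. Select live, lineage-negative, CD11c-negative events. Record CD303 brightness and percent positive for the two CD123 groups separately.
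4. Adopt whichever treatment leaves the least intermediate staining without weakening the CD123-high group, and use it across the cohort.
5. If the intermediate signal disappears, call those cells CD123-intermediate CD303-negative. If it remains, sort both groups and double-negative cells, and compare CLEC4C mRNA, which encodes CD303. For samples you cannot restain, label the signal unverified and possibly nonspecific.
6. Divide the CD123-high cells retaining CD303 by total live cells, and list any transcript-confirmed intermediate group separately. Including false positives would multiply your answer by roughly (high + intermediate)/high, so an apparent link with relapse could simply reflect leukemia burden.

This approach has limited support, drawn from cord blood cultures, and CD64 is the likely cause rather than a proven one. Establish the gates afresh in your marrow samples. Activated pDCs can lower CD123, which is another reason to investigate intermediate staining that survives blocking.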